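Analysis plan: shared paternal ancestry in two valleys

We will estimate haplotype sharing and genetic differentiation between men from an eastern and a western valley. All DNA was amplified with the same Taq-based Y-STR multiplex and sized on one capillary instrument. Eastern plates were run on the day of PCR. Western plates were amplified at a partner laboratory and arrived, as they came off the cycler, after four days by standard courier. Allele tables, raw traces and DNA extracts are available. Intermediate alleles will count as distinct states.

The western products spent four days unchilled with active polymerase, while the eastern products did not. Taq can append a second untemplated base to A-tailed fragments, sometimes replacing the true peak entirely. Taking the tables at face value could therefore create western-only alleles, reduce haplotype sharing and inflate differentiation.

Before estimating anything, we will reamplify western extracts covering every intermediate allele and split peak, and size them immediately. Single peaks will also be compared with their original positions.

Because vulnerability varies with primers and master mix, we will also hold portions at room temperature for four days, with and without about 3 mM EDTA. Taking N as the fresh size and H as height, we will calculate H(N+1)/[H(N) + H(N+1)] per locus. Any locus that shifted originally, or rises only without EDTA, will be retyped in all western men. We will not round alleles down, because that would erase real microvariants.

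New products will receive EDTA or be frozen at −20°C directly after cycling, with no extra Taq or extension, which would favor the shift. Population statistics will use only the verified calls.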